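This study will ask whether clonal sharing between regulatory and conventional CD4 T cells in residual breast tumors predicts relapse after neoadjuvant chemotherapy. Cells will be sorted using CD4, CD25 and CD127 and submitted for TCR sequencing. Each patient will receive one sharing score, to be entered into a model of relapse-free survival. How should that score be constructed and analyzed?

Populations. We will collect CD25− conventional cells, CD25+CD127− Tregs and CD25+CD127+ cells separately. The last group can resemble activated Tregs and carry Treg clones. Treating it as conventional because of CD127 can raise a patient's score, so an association with relapse could depend on that assignment.

Identity. An aliquot of every tumor will be stained for FOXP3, CCR8 and CTLA4 alongside the sorting markers, and the three gates will be compared. Double-positive cells matching Tregs will be termed Treg-like, without implying suppression or lineage. Two peaks will be recorded as a possible mixture.

Scores. The primary score will be the number of clonotypes common to Tregs and CD25− cells, divided by the number present in either. A second score will use the same formula after pooling double-positive cells into the conventional group. A clear change in either direction will be reported as gate dependence.

Outcome. We will fit the survival model with each score and present both estimates. The prognostic conclusion will rest on the primary score, with double-positive cells reported separately.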